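A difference measures a treatment's full effect only if the baseline has not already travelled in the same direction. Preparing a control can be enough to move it.

Consider estimating weathering products by chemically extracting crushed rock before and after leaching. The starting material ought to yield little, but it can yield more than the weathered sample, probably because crushing exposes reactive surfaces. Subtraction then understates what has formed, and may give a negative amount.

Likewise, a chelator used to clear zinc from a recording solution can itself ease the opening of a proton channel. Against that background the activator albumin adds nothing, probably because the available response is used up. The chemistry differs, but each preparation imitates the effect under study.

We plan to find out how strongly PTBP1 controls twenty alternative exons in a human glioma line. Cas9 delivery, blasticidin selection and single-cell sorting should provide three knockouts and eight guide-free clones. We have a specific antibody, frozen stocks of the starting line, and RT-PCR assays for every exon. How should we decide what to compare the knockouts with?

The guide-free clones look ideal because they share the knockouts' history, but that history is a substantial intervention, and anything it does towards removing the protein will be subtracted away. Selection and sorting correspond to the crushing or the chelator, and PTBP1 loss to the weathering or the albumin. With a linear response, a control holding a quarter of the normal amount would reveal a quarter of the effect. Moderately regulated exons could seem independent.

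Selected controls can express far less of a protein than their parents while remaining positive on a blot. The evidence is limited to a different cell line, so measure rather than assume. Run all eight clones beside parental lysate at full, half, quarter and eighth strength, with a loading marker. Use those closest to full strength, and include parental RNA in every assay. If none comes close, restore PTBP1 in a knockout at graded doses reaching the parental level.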